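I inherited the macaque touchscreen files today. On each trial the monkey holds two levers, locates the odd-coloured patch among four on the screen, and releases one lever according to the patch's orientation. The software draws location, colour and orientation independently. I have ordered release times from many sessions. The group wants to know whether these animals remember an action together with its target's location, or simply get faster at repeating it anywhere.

I could split trials by what happened immediately before, but finding no benefit after a location change would settle little. Older responses may help at other locations even when the latest does not. The human evidence for that is slim, and I cannot assume it for monkeys.

I will code eight lags before removing any trials. Each needs response match R_k (+0.5 or −0.5), colour match, distance d_k between targets, and whether the current target location then held a target, a distractor or nothing. All lags enter one regression with response, location category, their interaction and colour, letting effects vary by animal. I will contrast the different-location benefit at lag one with its mean over lags 2–6, a window I am fixing now. Both must exclude a meaningful benefit before I write "location-bound".

The answer could also lie between the group's options. I will swap the response terms for Σ R_k λ^(k−1) g(d_k), making g constant, zero except at the same location, or exp(−d/σ). After fitting retention λ and width σ by maximum likelihood per monkey, I will compare AIC, then see whether the winner predicts held-out sessions and the benefit at each lag.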